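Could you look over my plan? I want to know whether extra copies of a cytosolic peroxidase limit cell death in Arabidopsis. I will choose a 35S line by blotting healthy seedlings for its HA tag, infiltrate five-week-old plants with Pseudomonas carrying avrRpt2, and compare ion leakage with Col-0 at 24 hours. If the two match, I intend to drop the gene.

First establish that the peroxidase is in excess during infection. Within about a day of Pseudomonas infiltration, 35S output can drop, persist or climb, and nobody knows why labs disagree.

Harvest infected and mock-treated leaves of both genotypes at 16 and 24 hours, using at least three plants per group. Blot for the peroxidase itself, because anti-HA misses the native protein, which infection may induce. Normalise to total protein.

If leakage matches but your line does not clearly exceed infected Col-0, record the test as inconclusive and keep the gene.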